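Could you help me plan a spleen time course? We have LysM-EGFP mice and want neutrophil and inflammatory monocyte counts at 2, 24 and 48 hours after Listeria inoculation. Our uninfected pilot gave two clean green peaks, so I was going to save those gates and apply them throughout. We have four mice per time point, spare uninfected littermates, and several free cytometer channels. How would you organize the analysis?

Use the free channels for CD11b, Ly6G and Ly6C. Your green gates may work at two hours, but in established infection you should expect the two populations to have nearly coincident EGFP peaks. The reporter follows lysozyme promoter activity, which can shift as cells become activated or less mature cells arrive.

1. Include uninfected littermates at every harvest and keep acquisition settings identical. Do this with the tissue, dose and times you intend to report.
2. Gate live, single, CD11b-positive cells. Call the Ly6G-positive, Ly6C-intermediate population neutrophils and the Ly6G-negative, Ly6C-high population inflammatory monocytes. Keep EGFP out of these definitions, since everything else depends on their independence.
3. In each mouse, divide median neutrophil EGFP by median monocyte EGFP. Expect a severalfold ratio at rest that falls toward one later.
4. Give the two histograms the same bins and divide each by its cell count. Add the smaller fraction from every bin to obtain the overlap. With equally abundant populations, even the best brightness rule misassigns a fraction equal to half the overlap, so complete overlap amounts to a coin toss.
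5. Verify that the littermates show separate peaks. If so, and the antibodies still resolve both populations in infected spleens, convergence is unlikely to be a gating fault.
6. Compare each population with its uninfected level. Your saved gate would overcount neutrophils if monocytes brightened and undercount them if neutrophils dimmed.
7. Take your subset counts from the antibody gates. Wherever overlap is substantial, describe any cells recorded by EGFP alone as myelomonocytic cells.

Evidence for the convergence is limited and gives no exact onset or degree, so let your own measurements decide at which times brightness is usable. Repeat the check if you add another organ.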